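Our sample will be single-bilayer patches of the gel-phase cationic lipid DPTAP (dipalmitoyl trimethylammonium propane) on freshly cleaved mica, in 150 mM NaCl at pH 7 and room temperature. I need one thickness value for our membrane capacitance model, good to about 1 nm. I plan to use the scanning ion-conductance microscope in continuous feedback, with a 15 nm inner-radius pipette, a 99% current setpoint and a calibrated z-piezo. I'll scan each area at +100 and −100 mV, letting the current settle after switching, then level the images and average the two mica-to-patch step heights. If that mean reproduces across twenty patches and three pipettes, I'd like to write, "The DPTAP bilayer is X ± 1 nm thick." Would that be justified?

I need the mean step to equal the thickness within 1 nm. The piezo is calibrated, settling handles switching transients, and levelling handles tilt. At a 99% setpoint the tip should hover roughly a pipette radius away, so compression is not a concern.

What I actually record, though, is a contour of constant current. It follows the topography only if the gap is the same over both materials, and I am stepping from negative mica onto strongly positive DPTAP. The Debye length in 150 mM salt is about 0.8 nm, far below the gap, which seems reassuring. But my whole signal is a 1% current drop developing over roughly 15 nm, so a charge-induced current change of around 0.1% could look like a nanometre of height. Screening doesn't dispose of that.

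Does averaging the polarities? It cancels whatever reverses exactly with voltage, and leaves everything else. The counterions at each surface add conductance at either polarity. I can express that as an equivalent extra layer of electrolyte, which simple double-layer theory puts near 1 nm for a 50 mV surface potential and near 4 nm for 100 mV. Those aren't direct height errors, but they are the wrong size to ignore, and I have no reason to think mica and DPTAP match. Also, 100 mV is four times the thermal voltage, so salt enrichment and depletion at the charged glass tip need not shift the height equally and oppositely. A residual of a nanometre or more is plausible.

Would replication expose it? Twenty patches share the same charge contrast, and three similar pipettes share much the same response. I could get a very tight mean around the wrong value.

So the sentence would not be justified, and I can report this mean only as an apparent SICM step height. I'll take the thickness from low-force AFM in the same solution, allowing for the underlying water and the headgroups when converting that step to my model's dielectric thickness.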